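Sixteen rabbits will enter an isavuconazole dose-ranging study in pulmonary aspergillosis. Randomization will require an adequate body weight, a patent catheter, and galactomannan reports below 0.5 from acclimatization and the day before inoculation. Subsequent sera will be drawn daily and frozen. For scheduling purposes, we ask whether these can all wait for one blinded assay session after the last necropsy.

Deferring measurements is risky when they could reveal that a subject was unsuitable all along, because by then it cannot be replaced. In this model, some rabbits have persistently high galactomannan before infection, of unknown origin, and they resemble treatment failures.

That loss requires an animal to be enrolled with its baseline unread. Here, nobody can randomize a rabbit without two negative reports, so the freezer holds nothing that bears on eligibility. Positivity first appearing after inoculation is part of the outcome and is no reason for exclusion.

I support the single session. Code the tubes, assay them blind after the final necropsy, and analyze all sixteen animals.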